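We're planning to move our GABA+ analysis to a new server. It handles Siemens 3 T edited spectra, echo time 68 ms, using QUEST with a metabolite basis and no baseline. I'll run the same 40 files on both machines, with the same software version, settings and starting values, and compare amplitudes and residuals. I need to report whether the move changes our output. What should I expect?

Best answer. Your model has a closed set of components, and when real signals are missing from such a set, the included ones tend to soak them up. With these settings, GABA probably expands over macromolecules and the 3.2 ppm feature. That matters when someone takes a clean residual as evidence of accuracy, or compares people.

You're comparing each file with itself under an identical calculation, though. Any broadening will occur equally on both machines, so it can't change your answer. Expect agreement within numerical tolerance. Subtract the paired amplitudes and residuals as planned, and sign off the move if they match.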